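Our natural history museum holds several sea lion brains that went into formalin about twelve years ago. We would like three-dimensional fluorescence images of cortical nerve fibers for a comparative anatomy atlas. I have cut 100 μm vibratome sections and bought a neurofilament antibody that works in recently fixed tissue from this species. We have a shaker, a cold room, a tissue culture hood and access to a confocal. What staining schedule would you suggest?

A fluorescence image forms where antibody has diffused in and bound, on top of whatever the tissue emits by itself. Years in formalin increase that emission and leave a cross-linked mesh in which antibody may move slowly or become depleted. Even a 72-hour incubation can therefore show only faint outer fibers.

In archived human brain, supplying new antibody often solves this without retrieval or clearing. Treat it as unproven in sea lions, and pilot this schedule.

1. Leave sections in phosphate-buffered saline beneath the hood's ultraviolet lamp for 18–24 hours to fade the background.
2. Use 0.3% Triton X-100 for 30 minutes, then add 2% horse serum for two hours.
3. Shake in primary, diluted 1:250 in that blocker, for nine days at 4 °C. **Replace it with a fresh batch after days three and six.** This matters most.
4. Wash, then give two separate two-hour applications of secondary at room temperature.

Image these beside single-round and no-primary sections at matched settings. A dark middle suggests incomplete penetration, while steady fading with depth points to optical loss.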